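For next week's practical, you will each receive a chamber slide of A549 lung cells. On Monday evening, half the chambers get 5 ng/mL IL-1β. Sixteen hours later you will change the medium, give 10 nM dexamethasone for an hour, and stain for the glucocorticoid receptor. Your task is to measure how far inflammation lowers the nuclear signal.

Put IL-1β into Tuesday's dexamethasone medium for your pretreated chambers, again at 5 ng/mL. The inhibition seems to require both the overnight exposure and cytokine during the challenge. With both, expect nuclear receptor about 30% below steroid alone. With either by itself, expect little change, because even sixteen hours of priming need not outlast an hour in clean medium. These expectations rest on one cell line and one washout schedule, so give one pretreated chamber steroid without cytokine and see how it compares.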